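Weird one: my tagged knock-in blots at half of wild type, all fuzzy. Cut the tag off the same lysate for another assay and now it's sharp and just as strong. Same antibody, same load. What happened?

Most likely the knock-in has a normal amount of protein, and the tag makes the blot under-report it. Even a small tag can do this. Cleavage can't create protein, so it was in the lysate all along. The mechanism is uncertain, but I'd consider these causes:

1. The tag makes the protein run as a spread of forms, perhaps through incomplete unfolding, partial degradation or variable modification of the tag or linker. That would explain the fuzziness. Quantify the whole smear, though a wider box may not recover the missing signal, and try fresh sample buffer with 50 to 100 mM DTT. Heat at 70 °C for 10 minutes, or 37 °C for 30 if it's a membrane protein.
2. The tag hinders antibody binding, especially if the epitope is near the tagged end. An antibody against a distant region may help, but doesn't guarantee equal detection.
3. The tagged form aggregates or transfers poorly. Look for signal in the wells, stain the gel after transfer, and try a longer wet transfer for a large protein. For a small one, use a 0.2 µm membrane.
4. The incubation did it, rather than the cut. Protease buffers often supply DTT, and lysate phosphatases can collapse a fuzzy band while it sits. Fresh reductant or lambda phosphatase would reproduce the effect.

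The quickest test is one gel with wild type and knock-in, each untreated, mock incubated without protease, and digested. Add a half load of wild type to check that the signal is linear, and normalize to total protein. If the mock sharpens too, it's the fourth cause. If only the digest does, it's the tag, and you needn't separate the first three to measure abundance. Wild type should be unchanged by the protease.

For the number you report, digest both genotypes identically before adding SDS or heating, and compare at least three independent samples of each, confirming complete cleavage with an anti-tag blot. Use the cleaved knock-in to wild-type ratio with its confidence interval. A ratio near one means the deficit was a detection artifact, while one that stays low suggests a real reduction. Confirm by immunostaining with an antibody against the native protein. If results still disagree, targeted mass spec on shared peptides avoids both the antibody and the transfer.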